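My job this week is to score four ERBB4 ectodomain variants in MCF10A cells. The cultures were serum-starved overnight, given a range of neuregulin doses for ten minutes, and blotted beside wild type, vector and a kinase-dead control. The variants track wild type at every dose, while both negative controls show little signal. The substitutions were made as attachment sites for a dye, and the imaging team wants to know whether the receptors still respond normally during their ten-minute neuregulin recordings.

Ordinarily I'd read matching bands as matching behaviour, and the weakness of that reading is that a short pulse can miss an activating variant. If I were deciding whether these substitutions drive growth, I would need phosphorylation after eight days without EGF, in medium with serum, with and without neuregulin.

But the team is asking about the first ten minutes after ligand addition. These blots sample that very window, and a difference emerging after days of deprivation would not change the answer. The standard analysis fits.

I'll check that the bands are within the linear range, subtract background and divide phospho-ERBB4 by total ERBB4. Then I'll compare each variant with wild type at the same dose, paying most attention to doses below saturation, where weakened responsiveness should show. The quiet vector and kinase-dead lanes support attributing the signal to the introduced receptor.

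If the numbers bear out the images, I'll tell the team that all four retain a wild-type-like phosphorylation response at ten minutes and that they can proceed.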